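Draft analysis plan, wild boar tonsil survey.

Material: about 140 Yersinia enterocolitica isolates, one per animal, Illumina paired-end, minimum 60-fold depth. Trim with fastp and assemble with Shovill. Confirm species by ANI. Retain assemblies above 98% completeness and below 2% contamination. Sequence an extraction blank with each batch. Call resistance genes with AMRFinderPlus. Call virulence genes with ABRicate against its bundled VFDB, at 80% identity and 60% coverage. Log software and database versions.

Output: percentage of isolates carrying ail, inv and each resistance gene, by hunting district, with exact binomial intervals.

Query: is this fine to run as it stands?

The sequencing side gives me little to worry about. Sixty-fold depth should recover chromosomal genes such as ail and inv, ANI will remove related Yersinia species, and one isolate per animal avoids counting a boar twice. Loss of the virulence plasmid in culture would matter for yadA, but it doesn't affect your two targets.

That leaves what an absent call would mean. ABRicate searches nucleotides, and its bundled VFDB is the core set, which holds representative sequences with little allelic diversity. Wild boar often carry biotype 1A, so your isolates may be distant from the reference strain. Still, I would expect variation within the species to stay above 80% identity.

But is the representative from your species at all? Both gene names are also used in Y. pestis and Y. pseudotuberculosis, whose versions differ substantially from those in Y. enterocolitica. For Ail, protein identity is only around 70%. If the bundled entry comes from one of those species, an intact gene in your isolate could fall below the cutoff and go unreported. Neither blanks nor assembly checks would reveal that, and a near-zero ail frequency would look believable because biotype 1A usually lacks it. I can't say which entries your installation holds, so this is a plausible failure that I haven't confirmed, but it would invalidate a headline result.

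I would therefore make one check before the batch. Put complete Y. enterocolitica genomes known to carry both genes, such as 8081 and the 4/O:3 strain Y11, through your exact command. If both genes are called in both, run the plan as written. If either is missed, add the Y. enterocolitica alleles to a custom database and keep your thresholds.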